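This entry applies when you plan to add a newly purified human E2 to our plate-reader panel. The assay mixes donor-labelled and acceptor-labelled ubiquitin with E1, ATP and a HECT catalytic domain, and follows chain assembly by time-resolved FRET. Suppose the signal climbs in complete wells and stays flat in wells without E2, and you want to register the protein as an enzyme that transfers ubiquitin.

1. Keep the no-E2 wells, but read them only as showing that the preparation is required. They remove catalysis, binding surface and contaminants together. A noncatalytic variant can support chain formation by a truncated HECT ligase. The evidence is sparse and concerns human HUWE1 with protozoan proteins, so treat it as a risk for our panel.

2. Confirm charging on a gel, because FRET between ubiquitins does not identify their carrier. Incubate 2.5 µM E2 with 300 nM E1, 20 µM ubiquitin and 5 mM ATP, and no other proteins, for up to ten minutes at room temperature. Require a shifted E2 band that reducing agent removes.

3. Add wells containing the catalytic cysteine-to-alanine mutant at the same concentration. This is the deciding control, since charging does not show onward transfer. Purify it separately to avoid carryover, and check its folding.

4. Register the E2 if it charges and gives signal while the mutant stays at baseline. If the mutant's signal also climbs, leave the entry pending and try fresh preparations first.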